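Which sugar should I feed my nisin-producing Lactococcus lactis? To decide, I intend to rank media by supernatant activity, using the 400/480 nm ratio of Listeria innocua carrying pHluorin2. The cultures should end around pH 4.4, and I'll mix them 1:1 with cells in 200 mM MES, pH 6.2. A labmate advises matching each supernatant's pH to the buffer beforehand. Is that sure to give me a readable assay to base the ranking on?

Yes. With this sensor and nisin-containing L. lactis supernatant, adjustment to pH 6.2 keeps both excitation peaks and lets you read membrane damage. That is established with one producer strain, and your setup is of the same kind.

Without it, a lactate-rich sample at pH 4.4 can leave the cells dim and the spectrum peakless, even in 200 mM MES. Your reader will report numbers anyway, and you could pick a sugar on ratios that say little about membranes.

Use 1 M NaOH to reach pH 6.2 before adding cells, and include medium and permeabilized controls. Measure emission at 520 nm, exciting at 440 nm as well as 400 and 480 nm. Keep a ratio only when the middle reading sits under the average of the outer two. That exposes a lost spectrum, though whether it makes activity calls more accurate is still an open question.

Don't eliminate a medium because its wells fail, as it might be a good one. Redo those samples at pH 6.2, then rank the media on ratios that pass.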